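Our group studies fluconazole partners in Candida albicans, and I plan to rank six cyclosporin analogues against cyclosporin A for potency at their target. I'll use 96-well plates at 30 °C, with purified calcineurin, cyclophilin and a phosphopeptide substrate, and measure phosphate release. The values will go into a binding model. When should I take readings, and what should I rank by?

**Best answer.** Whenever an inhibitor stays in contact with a system, ask whether its early effect will last, since organisms often recover under prolonged treatment. In Candida cultures, fluconazole plus cyclosporin A can kill well at 24 h and still permit regrowth by 72 h, which makes early rankings unreliable.

That recovery requires living cells. Your wells contain purified proteins, with nothing that can adapt or multiply, and your model concerns only those proteins.

Run a standard enzyme assay. Let the inhibitors equilibrate with the proteins, add substrate, and measure initial rates while phosphate release is linear. Fit concentration-response curves under identical conditions, and rank by the concentration giving half-maximal inhibition.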